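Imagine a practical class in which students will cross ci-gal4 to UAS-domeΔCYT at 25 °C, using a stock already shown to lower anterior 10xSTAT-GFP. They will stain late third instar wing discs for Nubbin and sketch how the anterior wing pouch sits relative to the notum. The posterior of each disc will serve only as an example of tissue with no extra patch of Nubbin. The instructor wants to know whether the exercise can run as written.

**1. Most people would simply use the posterior as that example. Is this sound?**

Yes. Anterior expression of this truncated receptor does not cause ectopic wing, and the students aren't using posterior signalling as a numerical baseline.

**2. When would the posterior mislead them?**

It would mislead with anterior dome or stat92E RNAi. Those knockdowns increase Unpaired, raising posterior signalling and inducing Nubbin-positive tissue. This cross uses neither hairpin.

**3. What should the class do?**

Run the exercise unchanged, and sketch the shrunken anterior hinge that brings wing and notum together.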